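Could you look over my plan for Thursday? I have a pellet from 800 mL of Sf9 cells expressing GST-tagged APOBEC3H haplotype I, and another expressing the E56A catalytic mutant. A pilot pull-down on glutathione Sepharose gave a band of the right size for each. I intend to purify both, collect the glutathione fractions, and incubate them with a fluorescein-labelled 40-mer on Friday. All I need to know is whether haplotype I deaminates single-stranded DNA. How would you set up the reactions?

A product band appears when the enzyme turns cytosine into uracil, glycosylase removes that uracil, and alkali breaks the strand. The band therefore reports only activity that survived purification. Your fusion can be active on glutathione resin yet show nothing after elution, so a blank gel on Friday would not answer your question.

Skip elution and assay the beads themselves on Thursday, since even bound enzyme fades at 4°C.

1. Capture both proteins from cleared lysate. Wash with cold PBS containing 250 mM NaCl and 1% Triton X-100, then with the same buffer without detergent.
2. Make each resin into a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
3. Immediately dispense 18 µL portions with a wide-bore tip, remixing each time.
4. Add 2 µL of your oligonucleotide at 1 µM. It should contain one cytosine, preceded by thymine.
5. Start with two hours at 37°C, keeping the beads suspended.
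6. Pellet the resin, treat the supernatant with uracil DNA glycosylase and then alkali, and run a denaturing gel.
7. Subtract background and calculate the fraction deaminated as product/(product + remaining substrate).

E56A beads and reactions without glycosylase should give no product. Also incubate a uracil-containing oligonucleotide with beads to check recovery and cleavage. If the signal is faint, try more or fresher beads, and add RNase A to a parallel tube because RNA can inhibit APOBEC3H.

The loss on elution is unquantified and its cause is unknown, so do not count on speed or RNase to rescue your fractions. You can check it by comparing beads and eluate from one batch at matched protein amounts. Product from the beads alone points to an active enzyme that lost its activity during elution.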